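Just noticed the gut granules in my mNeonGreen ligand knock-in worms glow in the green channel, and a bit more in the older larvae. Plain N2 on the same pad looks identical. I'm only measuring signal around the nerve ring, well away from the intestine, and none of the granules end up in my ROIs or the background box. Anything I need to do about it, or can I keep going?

You can keep going. That's normal gut granule autofluorescence, which comes from lysosome-related organelles in the intestine and tends to increase as larvae grow. The identical glow in N2 shows that it isn't coming from your knock-in, and because the granules fall outside both your ROIs and your background box, there's nothing to correct.

Just keep the acquisition settings fixed and compare animals of the same stage, as you would anyway. If the granules make the nerve ring look faint on screen, set the display range manually, which won't change your measurements.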